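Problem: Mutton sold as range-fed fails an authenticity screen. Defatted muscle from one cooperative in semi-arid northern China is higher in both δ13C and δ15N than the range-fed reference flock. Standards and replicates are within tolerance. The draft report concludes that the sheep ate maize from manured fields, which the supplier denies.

Possible cause: The flock grazes more wild C4 plants. In this region their δ15N can average about 2.3‰ above that of C3 herbs, from around 1‰ for foxtail grass to 5‰ for amaranth. A screen that treats paired increases as cultivated feed can therefore fail honest producers.

Remedy: Derive each flock's C4 fraction from δ13C, using endpoints for muscle. If the forages differ in nitrogen content, use the C4 share of dietary nitrogen. Then calculate:

Residual = observed δ15N difference − wild plant offset × difference in C4 share.

An extra 30 percentage points of C4 accounts for about 0.7‰, or 1.5‰ if it is mostly amaranth. Include uncertainty in the offset, diets and flock means. If the residual's interval spans zero, withdraw the conclusion, since these values neither establish nor exclude maize feeding. A clear excess could reflect manuring, aridity, dung on pasture or physiology.

Verification: The offset is not found consistently and can reverse. Measure both plant types together on the supplier's unmanured range, weighting species by what the sheep eat.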